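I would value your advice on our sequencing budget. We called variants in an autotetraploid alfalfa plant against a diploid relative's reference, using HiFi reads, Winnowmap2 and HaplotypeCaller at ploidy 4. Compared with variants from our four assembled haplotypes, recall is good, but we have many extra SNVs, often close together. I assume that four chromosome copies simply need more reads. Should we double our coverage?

Hold the order. Uncertain dosage mostly gives you the right allele with the wrong copy count. Bunches of extra SNVs point instead to DNA missing from the reference, which can cost more accuracy than tetraploidy does. Its reads attach to similar repeats with high mapping quality. A confident-region mask cannot keep them out, and deeper sequencing strengthens their false alleles.

First, realign with minimap2. Despite its repeat handling, Winnowmap2 tends to score worse on divergent plants. That pattern has limited support, and a minimap2-derived truth set could bias it, so compare them yourself.

Second, score allele detection separately from dosage-correct genotypes, and SNVs separately from indels. Record precision P, recall R and F1 = 2PR/(P+R).

Third, generate synthetic reads from your four haplotypes at about 10-fold and 30-fold depth. Run the pipeline on all of them, then on just those drawn mostly from regions that align one-to-one in every haplotype. Misplacement is confirmed if this restriction rescues precision and removes the penalty for depth, though it may sacrifice recall.

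In that event, try stricter masks or a pangenome with related haplotypes. Neither is a proven cure, so rescore afterward.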